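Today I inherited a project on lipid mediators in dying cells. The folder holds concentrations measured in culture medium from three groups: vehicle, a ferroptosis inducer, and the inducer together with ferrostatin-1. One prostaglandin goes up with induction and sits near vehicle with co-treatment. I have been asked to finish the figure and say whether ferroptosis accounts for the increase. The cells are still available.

I should rerun this with ferrostatin-1 alone and cell-free medium beside the original groups. The drug can cut basal prostaglandin production, so vehicle may be the wrong reference for rescue. If it halves output everywhere, a doubling from induction would land exactly on vehicle and fool me. I cannot know the size of that effect in these cells until I measure it.

I will keep serum and timing equal, count cells and score death. Then I need induced over vehicle and co-treated over drug alone, with confidence intervals, and the interaction from a two-way ANOVA on logged values. I will believe the rescue if the second ratio is around one and clearly lower, provided the drug-only samples are quantifiable. Matching ratios would leave me undecided.

The empty wells matter because dying cells stop clearing oxylipins already in the medium. I can write "net release" only if induction exceeds those wells as well as vehicle.

Until then, my legend will say that the prostaglandin increased with induction, remained at vehicle levels with co-treatment, and that basal suppression has not been ruled out.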